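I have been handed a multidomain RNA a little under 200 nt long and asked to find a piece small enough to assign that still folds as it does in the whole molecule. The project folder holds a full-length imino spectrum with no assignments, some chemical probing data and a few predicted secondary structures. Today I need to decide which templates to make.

My instinct is to follow the drawn helices and quit when something misfolds. But the drawings may be wrong, and a misfolded piece says little about smaller ones, since another cut may remove the strand that mispairs.

So I'll order primers every 10 nt inward and trim both ends together, recording imino spectra under exactly the reference conditions. Any clear new peak counts against a piece, as does a missing core peak. For now, core means any peak that a shorter piece shows at its full-length position.

Next I'll cross the primers for lopsided cuts, deliberately going below the failures. If one piece has extra peaks and its shorter neighbour lacks some, the answer may lie between them. I'll extend the shorter one residue by residue, then try trimming its other end. I mustn't economize here, because one nucleotide might stabilize a distant hairpin.

The shortest clean piece gets an imino NOESY overlay and, ideally, an activity assay. Evidence that such sensitivity is common is thin, but my scan will show whether it applies here.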